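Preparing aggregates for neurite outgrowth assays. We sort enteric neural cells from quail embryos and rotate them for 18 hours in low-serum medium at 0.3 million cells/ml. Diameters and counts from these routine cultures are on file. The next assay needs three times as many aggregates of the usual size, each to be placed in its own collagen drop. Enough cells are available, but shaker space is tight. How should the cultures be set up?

Most people would first put three times the cells in each tube. At 0.9 million cells/ml, however, expect smaller aggregates, and more than three times as many. Although their growth is self-limiting, their size holds steady only up to roughly 0.5 million cells/ml, so many could be too small for the assay.

1. Keep 0.3 million cells/ml and triple the tubes, because this raises yield without changing size.
2. Count cells after recovery from sorting, so that losses do not distort the density.
3. Retain the usual volume, duration, speed and sorting gates. Longer culture and neuronal enrichment both enlarge aggregates.
4. If space forbids this, pilot twice the tubes at 0.45 million cells/ml. The evidence for the threshold is thin, so compare diameters with a routine tube.
5. Estimate yield per tube as old count × density ratio × ratio of fractions incorporated × old mean(d³)/new mean(d³), where d is diameter and ratios are new over old. This works because the cells barely divide, provided packing stays alike.
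6. Multiply by the fraction within your size limits before preparing collagen, since only those aggregates are usable.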